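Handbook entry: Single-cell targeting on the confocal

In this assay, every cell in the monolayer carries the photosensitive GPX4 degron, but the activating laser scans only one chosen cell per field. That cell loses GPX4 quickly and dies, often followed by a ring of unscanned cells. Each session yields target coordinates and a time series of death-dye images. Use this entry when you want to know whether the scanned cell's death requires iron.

1. Treat one dish with 100 µM 2,2′-bipyridyl, diluted 1:1000 from DMSO stock, and another with 0.1% DMSO. Bipyridyl is essential because it reaches iron inside the target.
2. Allow 30–60 minutes initially before scanning, and retain the medium so that chelation continues.
3. Reserve 100 µM deferoxamine for a separate dish testing spread. Being poorly permeant, it can preserve the ring while the target dies, and soaking cells for hours is unlikely to change that.
4. Use the saved coordinates to build separate target and ring death curves, then compare their areas. Otherwise, the numerous ring cells swamp the result. Target rescue by bipyridyl points to an iron requirement.
5. Watch unscanned fields for chelator toxicity, cutting dose or duration if necessary.
6. Pretreat another dish with 3–5 µM ferrostatin-1, since metal binding alone cannot identify ferroptosis.
7. Check GPX4 removal under bipyridyl and scan cells lacking the degron, to exclude failed triggering and laser injury.
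8. Repeat the chelator comparison for every new line, because supporting data are sparse and not all labs see this pattern.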